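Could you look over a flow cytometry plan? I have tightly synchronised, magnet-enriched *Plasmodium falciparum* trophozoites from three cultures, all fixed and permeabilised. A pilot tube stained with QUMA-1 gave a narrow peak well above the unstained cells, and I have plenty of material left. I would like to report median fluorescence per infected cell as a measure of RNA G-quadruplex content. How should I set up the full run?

Split each sample for DNase and RNase digestion before you stain it. QUMA-1 is RNA-selective in human cells, but in fixed *P. falciparum* much of its signal appears to come from nuclear DNA. A cytometer adds up the whole cell's fluorescence, so even a narrow, reproducible peak overstates the RNA contribution. The evidence is limited and qualitative, so there is no correction factor to borrow.

1. Prepare five tubes per culture: buffer only, DNase at about 0.12 U/µl, RNases A and T1, both treatments together, and a blank that will receive no QUMA-1. Incubate them for one hour at 37°C.
2. Stain with 1 µM QUMA-1, except for the blank, and add DAPI. Confirm that DNase has reduced the DAPI signal.
3. Gate on scatter or a parasite protein marker, because a DAPI gate would discard successfully digested cells. Keep stages matched, since DNA content rises as parasites mature.
4. Image an aliquot from each tube, measuring nucleus and cytoplasm separately where resolution allows.
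5. Use the medians to estimate each enzyme's sensitive fraction as (buffer-only − digested)/(buffer-only − blank). This is a rough check. Fluorescence surviving both treatments suggests nonspecific binding or incomplete digestion.
6. Report only RNase-sensitive, DNase-resistant signal as candidate RNA G-quadruplexes. Your pilot measures dye fluorescence that probably includes substantial DNA signal, and it supports no conclusion about their abundance.

For stronger evidence, run rG4-seq on DNase-treated, polyadenylated RNA, looking for reverse transcriptase stalls in 150 mM potassium but not lithium. Report any pyridostatin results separately, because this stabiliser greatly increases detections. Validate candidates by comparing purified wild-type and motif-disrupted RNA in both salts, where QUMA-1 has no competing DNA to bind. These assays show capacity to fold, leaving open how much RNA is folded in living parasites.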